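When does "with drug minus without drug" measure the wrong thing?

Ivermectin silences mouse neurons fitted with an engineered channel. High doses also reduce sleep in mice lacking a working channel, so the neurons can be blamed for the drug's own effect.

Gadolinium blocks an inward sodium leak in cortical neurons, but probably an outward current as well. The two partly cancel, shrinking the apparent leak. Each difference merges two actions.

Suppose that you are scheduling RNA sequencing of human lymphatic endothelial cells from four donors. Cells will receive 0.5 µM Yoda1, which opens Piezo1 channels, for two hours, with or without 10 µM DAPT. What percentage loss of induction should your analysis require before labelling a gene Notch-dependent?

Any cutoff assumes that the inhibitor reaches the readout by one route. Match the parts:

| Drug | Intended target | Also affected | Target's role appears |
|---|---|---|---|
| Ivermectin | Engineered neurons | Sleep, independently | Too sleep-promoting |
| Gadolinium | Sodium leak | Probably outward current | Too small |
| DAPT | Notch cleavage | Possibly calcium entry | Too large |

In cardiac microvascular endothelium, this DAPT dose lowers Yoda1-evoked entry by about 30%. If lymphatic cells follow suit, calcium-dependent genes will contaminate your list.

Losing a quarter or a third of induction cannot by itself implicate Notch, and 30% is no correction factor. Before sequencing, measure calcium with each inhibitor present, including 5 µM GI254023X, an ADAM10 blocker that suppresses Notch1 cleavage without detectably altering entry in the cardiac cells. If it does likewise in yours, sequence that arm too, and shortlist genes reduced by both drugs.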